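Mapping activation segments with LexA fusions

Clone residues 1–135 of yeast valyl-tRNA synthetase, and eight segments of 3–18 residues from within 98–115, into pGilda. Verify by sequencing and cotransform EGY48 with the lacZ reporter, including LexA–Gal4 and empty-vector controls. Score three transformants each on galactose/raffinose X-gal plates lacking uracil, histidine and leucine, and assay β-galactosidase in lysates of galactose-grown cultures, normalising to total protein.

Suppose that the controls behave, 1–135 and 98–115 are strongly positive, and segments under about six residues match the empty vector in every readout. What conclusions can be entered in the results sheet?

Let's start with what the plates do besides displaying colour. Galactose induces the fusion, raffinose feeds the cells without repressing it, and omitting uracil and histidine maintains the plasmids. Omitting leucine also makes growth depend on activation, so a weak activator could look blank simply because it barely grows. The lysate assay covers that gap, since cultures grown with ordinary plasmid selection need no LEU2 activation, and protein normalisation corrects for biomass. Our short segments match the empty vector there too.

Next we have LexA and the cloning junction. Could they supply the activity? LexA alone is negative, and a junction might occasionally contribute to an activating peptide, but 98–115 is active both as a short fusion and within 1–135, where its neighbours are different. The shared synthetase sequence is much the simpler explanation.

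Could the carrier instead hide activity? Sequencing does not establish protein abundance, and a tiny peptide might be poorly exposed beside LexA. Still, these constructs share a promoter and the same folded carrier of about 200 residues, so a few added residues are unlikely to destabilise every short fusion. An anti-LexA blot could settle any individual doubt. Limited reach and too few coactivator contacts are ordinary reasons for such short peptides to fail, and both fit a conclusion stated for the fusions tested.

We can enter that residues 1–135 activate transcription when tethered by LexA, that 98–115 is sufficient for strong activation, and that the tested segments under about six residues show no detectable activation as LexA fusions. The shortest positive segment is the smallest active one identified. Whether 98–115 is necessary within the larger domain, and whether the native synthetase regulates transcription, are separate questions.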